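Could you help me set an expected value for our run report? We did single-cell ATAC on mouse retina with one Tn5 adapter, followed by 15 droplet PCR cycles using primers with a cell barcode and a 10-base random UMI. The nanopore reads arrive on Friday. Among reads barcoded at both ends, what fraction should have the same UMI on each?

Plan on a large majority, around 80%, even though independent priming would predict one in a million. Your strands have complementary adapters and probably curl back to copy their own tags. Fifteen cycles should not erase that.

On Friday, reverse-complement one tag per read and compare UMIs by edit distance, choosing a tolerance that rarely accepts pairs shuffled within a cell. Report that measured fraction, since my estimate reflects just one platform. Keep both classes, and use the duplicate tags in the matching reads to repair basecalling errors. They are healthy library molecules.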